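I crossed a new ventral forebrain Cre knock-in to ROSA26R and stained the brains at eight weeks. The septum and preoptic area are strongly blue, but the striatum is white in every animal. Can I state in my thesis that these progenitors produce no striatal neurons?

You can only say "not detected with this driver and reporter." Suspect recombination first, as ROSA26R can label most adult forebrain neurons, striatal ones included. Confirm that Cre acts before striatal neurons arise, and excise any neomycin cassette.

Reports on the reporter itself conflict. It apparently misses some Fgf8-CreER and Fgf17-CreER neurons even prenatally, though the evidence is qualitative and the cause unknown. If your thesis needs absence, check your line with a separate Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross, matching ages and sections. It leaves progenitors unmarked, but could expose neurons that ROSA26R missed.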